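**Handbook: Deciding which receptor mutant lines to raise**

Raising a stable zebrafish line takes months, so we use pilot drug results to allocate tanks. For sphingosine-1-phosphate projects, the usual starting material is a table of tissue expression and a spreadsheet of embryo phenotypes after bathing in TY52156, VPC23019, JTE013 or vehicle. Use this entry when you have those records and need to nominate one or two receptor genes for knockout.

1. Establish which zebrafish receptors each drug blocks before nominating any gene, because mammalian labels can send you after the wrong one. Inject one-cell embryos with a single receptor mRNA: s1pr1 at 150–300 pg, s1pr2 at 20 pg, or s1pr3a or s1pr5a at 300 pg. Once phenotypes are reproducible, test every drug against every receptor from 5.5 to 24 hours post fertilization. A smaller affected fraction than in vehicle indicates blockade.
2. Reread the pilot using your rescue results, since the following expectations are provisional and lack binding data. A response to 100 µM TY52156 favors s1pr1, despite the S1PR3 label. A response to 50 µM VPC23019 could involve any of the four receptors.
3. Keep s1pr2 under consideration even if 50 µM JTE013 did nothing, because that treatment is not expected to rescue S1pr2 overexpression either.
4. Prioritize genes that are expressed in the tissue and implicated by a selective drug. Try transient CRISPR knockout before committing tanks, because the drug may have targets outside your panel.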